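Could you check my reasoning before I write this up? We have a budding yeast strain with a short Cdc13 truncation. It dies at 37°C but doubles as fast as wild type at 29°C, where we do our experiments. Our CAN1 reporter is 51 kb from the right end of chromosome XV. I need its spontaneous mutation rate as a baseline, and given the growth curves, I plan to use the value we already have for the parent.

Borrowing the parental rate is customary for a healthy strain, but here it could leave your baseline about fourfold too low. Growth describes the typical cell. A minority can resect more than 70 kb inward, and their hypermutable single-stranded DNA can supply most mutations.

Measure the baseline directly. Keep both strains at 23°C, grow at least twelve cultures of each at 29°C, and select on canavanine at 23°C. Obtain each rate from μ = f/ln(Nμ), with f the mutant frequency and N the final cell count. Compare medians with 95% confidence intervals, and score Ddc1 foci for uncapping.

The fourfold estimate rests on one allele and one arm, so map your own gradient. With native CAN1 deleted, add strains carrying the reporter near 30, 70 and 110 kb. Expect roughly sevenfold, twofold and no elevation, respectively, and use extra cultures for the latter two.

At sites beyond the last essential gene, link ADE2 to distinguish white mutants from red arm losses on low adenine. Finally, delete REV3, which should remove the excess mutations.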